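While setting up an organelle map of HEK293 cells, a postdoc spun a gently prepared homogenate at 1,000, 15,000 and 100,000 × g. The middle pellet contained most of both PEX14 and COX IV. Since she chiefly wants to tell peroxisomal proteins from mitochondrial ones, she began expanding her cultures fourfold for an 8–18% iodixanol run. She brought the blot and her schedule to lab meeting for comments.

The most useful change is to split those three spins into nine. Her jump to 15,000 × g swept both organelles into one tube, hiding any difference in sedimentation. All else being equal, a particle twice as wide pellets four times faster, which probably explains why finer steps can distinguish mitochondria from peroxisomes even when every pellet is mixed. Her proposed gradient sorts by density and could separate them less well.

She should keep the gentle lysis, use detergent-free isotonic sucrose, and clear at 200 × g. One reasonable series is 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g, retaining the last supernatant. She should then measure each replicate in one isobaric multiplex, scale each profile to total one, and compare complete marker profiles. Peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion are the pairs most likely to need merging.

This may not transfer to her cells, so she should blot a trial series first. Reports are mixed, and mouse liver peroxisomes band cleanly beneath mitochondria when a denser gradient follows pelleting.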